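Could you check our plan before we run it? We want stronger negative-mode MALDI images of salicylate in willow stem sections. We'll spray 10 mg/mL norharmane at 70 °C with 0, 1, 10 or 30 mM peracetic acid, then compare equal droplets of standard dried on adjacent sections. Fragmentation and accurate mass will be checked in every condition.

An oxidant might create misleading peaks, but your identity checks address that. I'm more concerned by the large gaps between doses in a step that builds a solid layer. Driving such a step harder often helps briefly, then yields a disordered product. On hydrogel implants, a very short polymer coating can prevent scarring while a thick one scars more than none, probably because it is rough.

Your layer is the crystalline matrix. On animal tissue, peracetic acid does little at 1 mM, boosts salicylate near 5 mM, and falls below plain matrix by 10 mM, probably partly through coarser crystals. I can only suspect this in willow, but you could miss the whole benefit.

Run 0, 2, 3.5, 5 and 7 mM in triplicate, and inspect the coating on the stems by polarized light. A useful dose should give small, uniform crystals and a gain larger than the scatter. If two match, take the lower.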